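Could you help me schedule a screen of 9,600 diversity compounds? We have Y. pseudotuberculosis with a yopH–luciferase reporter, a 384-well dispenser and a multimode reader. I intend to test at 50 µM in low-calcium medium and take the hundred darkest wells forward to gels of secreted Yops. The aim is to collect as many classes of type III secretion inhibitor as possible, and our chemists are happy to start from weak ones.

The change that matters most is to measure secretion for all 9,600 compounds. A yopH reporter can read normally while secretion is down by 30–50%, as it does with the inhibitor C3. Compounds of that strength can still reduce effector delivery into host cells, and they are the starting points your chemists would welcome. Gels on the darkest wells can remove false hits, but cannot recover anything left among the bright ones.

The reporter probably responds through feedback from secretion to transcription, which might require a block of about 70% or more, or a block at a particular step.

I would schedule the work as follows.

1. Obtain a strain that secretes a YopM–β-lactamase fusion, and pregrow it at 26 °C in your low-calcium medium.
2. Dispense 25 µl per well with 50 µM compound. Give every plate replicate wells containing DMSO alone.
3. Incubate at 37 °C for two hours.
4. Centrifuge for five minutes. Transfer 10 µl of supernatant, keeping the tips clear of the pellet, and mix it with 10 µl of nitrocefin at 500 µg/ml.
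5. Wait 30 minutes and measure absorbance at 490 nm.
6. Derive the cutoff from replicate noise. Taking a fixed top hundred could throw out the partial inhibitors again.
7. Counterscreen for toxicity and for direct inhibition of β-lactamase, since either gives a pale well.
8. Run supernatants from the survivors on gels. Inspect several secreted proteins, because the degree of inhibition differs between proteins and between assays.

Compounds that act solely on delivery into host cells would need a separate cell-based assay. For your stated goal, budget one spin and one transfer per plate, and let the nitrocefin readings decide what goes forward.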